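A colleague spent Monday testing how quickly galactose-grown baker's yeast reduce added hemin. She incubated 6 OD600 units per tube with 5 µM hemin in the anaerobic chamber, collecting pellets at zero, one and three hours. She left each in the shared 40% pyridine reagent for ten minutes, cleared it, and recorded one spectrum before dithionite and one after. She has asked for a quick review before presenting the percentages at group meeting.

**Review:** These percentages are likely too high. Exposing yeast to 40% pyridine lets ferrous heme keep accumulating after the incubation ends, with lysis the suspected cause. A single scan hides this, and no known factor corrects it.

She should repeat the experiment, still excluding oxygen, and release the bound heme with 10% pyridine in 0.2 M NaOH. After 1–2 minutes, she should spin out the yeast, collect the extract and make it 20% in pyridine. Keeping NaOH is fine, as 10–20% pyridine reads fairly steadily with it. Four scans within 15 minutes should agree.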